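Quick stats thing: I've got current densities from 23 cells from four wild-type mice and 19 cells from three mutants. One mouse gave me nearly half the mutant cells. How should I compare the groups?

Use a linear mixed model with genotype as a fixed effect and mouse as a random intercept. Cells from one animal tend to resemble each other, so a t-test on 23 versus 19 cells would overstate your evidence. The model also handles the imbalance, giving your heavily sampled mouse less weight per cell the more the animals differ.

In R, load lmerTest and fit lmer(density ~ genotype + (1 | mouse), data = d), giving every mouse a unique ID. Use Kenward-Roger or Satterthwaite degrees of freedom, which matters with only seven animals. Prism's nested t-test does essentially the same job. If the spread grows with the mean, analyse the log of the current magnitudes. For current-voltage curves, use one voltage chosen in advance, or add voltage and its interaction with genotype, with cells nested within mice.

The simpler alternative is to average each mouse's cells and run Welch's t-test on four versus three means. That's perfectly defensible, and I'd use it if the model reports a singular fit, meaning it has estimated the variation between mice as zero. Skip Mann-Whitney, because with these numbers it cannot reach a two-sided p below 0.05.

Keep all the cells from the big contributor, but rerun the analysis without that mouse as a check. Look at whether the size and direction of the difference hold, since the p-value will probably worsen just from losing an animal. Plot the cells coloured by mouse with the mouse means on top, and report the difference, its 95% confidence interval, and both cell and animal counts. If the result hinges on that one mouse, two or three more mutants with littermate controls will help far more than extra cells per animal.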